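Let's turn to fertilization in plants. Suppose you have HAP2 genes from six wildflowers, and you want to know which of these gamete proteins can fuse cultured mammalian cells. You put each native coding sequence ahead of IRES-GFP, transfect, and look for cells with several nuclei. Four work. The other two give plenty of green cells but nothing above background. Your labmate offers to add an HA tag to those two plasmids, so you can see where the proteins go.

Before you accept, ask what the green has told you. The transcript is there, and ribosomes are making GFP. But they start GFP independently, so you haven't learned how much HAP2 they make. A weak fusogen that works when expressed alone can score as dead with that cassette behind it. Perhaps its expression slips below a threshold. We don't know the cause, the evidence is qualitative, and we can't say how often it would affect HAP2.

Now add a tag, which can itself disturb expression or location. You have two possible artifacts in one plasmid.

So take the cassette out first. Express all six untagged, each alone on its transcript, in the same backbone. Check transfection with GFP in separate wells, and include empty vector and a known fusogen. Run the old plasmids alongside, and stain nuclei and actin at 18 and 48 hours.

Make your calls from the plain constructs. If a former negative now fuses reproducibly, it is a fusogen whose detection depends on the construct. If it still fails while your control works, then go looking for the protein.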